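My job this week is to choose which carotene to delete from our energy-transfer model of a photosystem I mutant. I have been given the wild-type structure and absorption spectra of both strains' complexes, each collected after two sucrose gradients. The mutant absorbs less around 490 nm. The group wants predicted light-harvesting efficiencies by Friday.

I cannot delete anything until I know that an integral carotene is missing. Extra loose carotenoid in the wild type would produce the same deficit, and every prediction would inherit the mistake. I will have both samples rerun together on gentle 10–30% sucrose gradients, scale the spectra by chlorophyll count over 550–750 nm area, and overlay the earlier and later differences. If the deficit vanishes while the red region holds, all the carotenes stay. If it shrinks, we spin again. If it persists, I will seek confirmation by pigment analysis before editing the model.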